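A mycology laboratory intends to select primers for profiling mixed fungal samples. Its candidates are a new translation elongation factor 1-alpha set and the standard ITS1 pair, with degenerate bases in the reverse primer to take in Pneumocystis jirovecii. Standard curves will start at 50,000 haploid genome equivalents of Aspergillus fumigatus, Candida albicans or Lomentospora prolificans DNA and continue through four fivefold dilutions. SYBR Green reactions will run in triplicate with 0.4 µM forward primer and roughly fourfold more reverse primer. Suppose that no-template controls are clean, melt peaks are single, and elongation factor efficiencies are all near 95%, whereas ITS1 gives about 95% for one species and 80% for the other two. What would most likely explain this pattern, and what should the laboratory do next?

The likeliest explanation is that the ITS1 amplicons differ among species in length, GC content and secondary structure, so some are copied less efficiently. The laboratory should take the elongation factor set forward and validate it on mock communities of known composition, including minor members and a wider range of species.

Efficiency comes from the slope of the standard curve, so ribosomal copy number, which shifts the intercept, does not explain the pattern. Inhibitors are unlikely because the same DNAs amplify well with elongation factor, and the clean controls and single melt peaks argue against contamination or primer dimers.

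Could the degenerate primer be handicapping ITS1? That would require the matching variant to be limiting for two species only. The primer binds conserved 5.8S sequence, the degeneracy adds variants for Pneumocystis while retaining the standard one, and the fourfold excess offsets their dilution. Reaching 95% with one species also shows that the mixture works well.

The efficiency gap matters for profiling, since 95% versus 80% compounds to roughly sevenfold over 25 cycles.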